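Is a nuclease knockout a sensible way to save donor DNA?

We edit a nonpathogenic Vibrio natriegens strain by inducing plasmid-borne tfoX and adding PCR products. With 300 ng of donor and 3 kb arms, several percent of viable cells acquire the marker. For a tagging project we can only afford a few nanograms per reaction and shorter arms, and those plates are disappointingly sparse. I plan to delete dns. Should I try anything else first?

Go ahead with the deletion.

There would be something to try first if your strain transformed poorly even with plenty of long-armed donor. Uptake and integration genes need QstR as well as TfoX, and some isolates appear to make too little of it. For those, expressing both regulators from one plasmid is a quick test that belongs ahead of any nuclease work.

However, you get several percent with tfoX alone under generous conditions. That makes yours a strong transformer with working uptake machinery, and extra QstR is unlikely to add much. Your yield falls when the donor becomes scarce and short, which is when losing DNA to the extracellular nuclease Dns should hurt most.

Make the knockout and verify it by PCR. Then transform parent and mutant side by side, using the donor amount and arm length you can afford. Divide resistant colonies by viable cells, correcting for dilution, and compare independent replicates on a log scale. Short arms also recombine less efficiently, so lengthen them if the mutant still falls short.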